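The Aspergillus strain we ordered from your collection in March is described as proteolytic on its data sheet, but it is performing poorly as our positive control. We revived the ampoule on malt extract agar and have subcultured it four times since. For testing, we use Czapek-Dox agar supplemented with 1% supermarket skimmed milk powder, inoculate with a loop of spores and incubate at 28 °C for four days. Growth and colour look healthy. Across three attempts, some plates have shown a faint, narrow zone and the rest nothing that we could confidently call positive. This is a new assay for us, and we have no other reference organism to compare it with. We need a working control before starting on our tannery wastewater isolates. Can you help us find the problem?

The likeliest problem is the medium. Czapek-Dox normally contains 3% sucrose plus nitrate, so the fungus can grow well without digesting milk protein, and plentiful sugar represses protease production. That fits your healthy colonies with faint zones.

Try making milk the only nutrient. Autoclave 15 g agar in 800 ml water, and separately autoclave 20 g skimmed milk powder in 200 ml water at 115 °C for 10 minutes. Mix at about 50 °C and pour 15 to 20 ml per plate. Supermarket powder is usually fine, provided the plates are evenly cloudy.

The next possibility is that growth is hiding the zone. A loop scatters spores, and Aspergillus can spread as fast as the clearing does. Spot 5 µl of spore suspension centrally, grow at 28 °C, and inspect from underneath against a dark background daily from day two. Clearing beneath the colony counts, and a rim of a few millimetres can be normal. If by day three the colony is spreading fast with little or no rim, mark its edge, bag the plates and hold them at 4 °C for seven days. The cold should stop growth (check against your mark) while enzyme already secreted keeps diffusing and digesting, so the zone can emerge beyond the colony. Slow growers can stay at 28 °C to day seven. Adding 0.1% Triton X-100 also keeps colonies compact if needed.

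A changed or contaminated culture is much less likely after only four transfers, but you can check everything in one run. Inoculate your current culture and the earliest one you still have onto both media, in duplicate and on the same schedule. If both clear only the plain milk agar, the medium was responsible. If your original medium now works too, it was the inoculation or growth hiding the zone. If only the early culture clears, use that one. On a spare plate, add a drop of trypsin at 1 mg/ml, or a solution of protease-containing laundry detergent. Clearing overnight confirms that the plates can show proteolysis.

If the enzyme works but neither culture does, send us the strain number, batch number and plate photographs so that we can look into a replacement or a better-suited control.

Once it works, freeze spores in 20% glycerol at −80 °C. Use the new medium for your tannery isolates too, since Czapek-Dox could give false negatives there.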